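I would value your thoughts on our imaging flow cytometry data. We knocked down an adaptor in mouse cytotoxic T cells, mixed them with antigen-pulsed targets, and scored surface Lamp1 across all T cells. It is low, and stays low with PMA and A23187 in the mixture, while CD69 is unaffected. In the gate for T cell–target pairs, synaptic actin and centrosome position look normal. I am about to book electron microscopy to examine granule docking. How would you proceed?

Your Lamp1 score covers all T cells, but your synapse measurements cover only those that held on to a target. That gate would hide an adhesion failure. Cells lacking talin, for example, still accumulate actin and polarise their centrosomes, yet conjugate and degranulate poorly. The drugs cannot exclude this, because they bypass proximal TCR signalling while leaving the need for integrins. I would postpone the booking and do the following.

1. Count the pairs. Your existing files give a first estimate. Then repeat with distinctly labelled cells at 1:1, spun at 100 × g, incubated, and resuspended in 2% paraformaldehyde. Express two-colour events as a fraction of every T cell event, including singlets.

2. Collect 90-minute Lamp1 and CD69 samples with nothing added, drugs only, targets only, and both. Use 10 ng/mL PMA and 1 µM A23187 initially, across several antigen doses.

3. Take the drugs-only Lamp1 value away from the combined value. If knockdown removes just this portion, contact is the likely problem. If it reduces the drugs-only response, secretion is suspect, as long as controls stand clearly above background.

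4. Add parallel samples with 10 µg/mL LFA-1-blocking antibody or isotype. Different labs have had different outcomes, so check that the target-dependent portion needs integrins in your hands. Confirm that the targets carry ICAM-1, remembering that ineffective blockade leaves other integrins possible.

5. Offer beads coated with peptide-MHC alone or with both peptide-MHC and ICAM-1. The ligands must sit together on one bead. A missing ICAM-1 boost points to the LFA-1 pathway.

6. Should integrins be implicated, assay ICAM-1 adhesion and use DNA tension probes to assess pulling. Good spreading does not guarantee pulling, though the case for force itself is weaker than that for contact.

Electron microscopy becomes worthwhile once these functions prove normal. Meanwhile, describe the adaptor as necessary for efficient target-induced degranulation despite TCR bypass, leaving adhesion, delivery and fusion open.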